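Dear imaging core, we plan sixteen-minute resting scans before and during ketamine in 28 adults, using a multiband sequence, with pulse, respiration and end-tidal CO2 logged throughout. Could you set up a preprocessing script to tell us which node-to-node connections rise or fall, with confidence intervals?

Dear colleagues, intervals from a single script describe differences among people and leave out uncertainty about the script itself. Internal checks can't supply that. In quantum chemistry, two methods can classify the same excited ring differently despite healthy diagnostics, and the reason remains unknown.

For you, the sensitive step is noise removal. Ketamine probably introduces artefacts that mimic rising connectivity even after good recordings are regressed out. Physiological or tissue regression gives mostly rises, whereas denoising by independent component analysis (ICA) can give mostly falls.

We propose removing ICA noise components, 24 motion terms and your recordings together, then showing physiological-only, tissue-only and ICA-only results alongside, each retaining motion. We'll also pad the tissue model with phase-randomised ICA and physiological regressors, to test whether their number alone accounts for any reversal.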